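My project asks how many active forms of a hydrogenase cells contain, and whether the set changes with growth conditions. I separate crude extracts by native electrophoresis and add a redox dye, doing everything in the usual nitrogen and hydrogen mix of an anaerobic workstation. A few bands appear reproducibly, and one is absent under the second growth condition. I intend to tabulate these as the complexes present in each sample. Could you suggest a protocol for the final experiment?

Make the staining gas your priority. Workstation mixtures usually contain only a few percent hydrogen, which can conceal a principal complex and make a sample seem to have lost it.

Run all samples on two matching gels. Close one inside a leak-tight vessel holding deoxygenated buffer and 1 mM benzyl viologen. At a properly vented station, replace the headspace with 100% H2 and keep it there, taking pictures without opening until new bands cease appearing. Tabulate your forms from those pictures. Give the second gel the same dye and time in workstation gas, purely as a comparison.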